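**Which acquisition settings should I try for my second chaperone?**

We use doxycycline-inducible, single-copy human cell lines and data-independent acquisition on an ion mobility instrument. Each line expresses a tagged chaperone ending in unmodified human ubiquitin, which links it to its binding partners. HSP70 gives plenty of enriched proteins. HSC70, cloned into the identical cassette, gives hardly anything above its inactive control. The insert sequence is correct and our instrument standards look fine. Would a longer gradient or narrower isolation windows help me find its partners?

**Best answer**

Change the cassette to K48R ubiquitin before booking more instrument time. You are running a ubiquitin-activated interaction trap, and an HSC70 trap made with wild-type ubiquitin should be expected to give almost nothing. With K48R and good replication, it can yield on the order of a thousand partners.

Your HSP70 line does not validate the cassette, because HSP70 tolerates either ubiquitin. For HSC70, chains probably grow from lysine 48 of the fused ubiquitin and deliver the conjugates to the proteasome. Inducible expression leaves that lysine in place, and no acquisition scheme can detect conjugates that were gone before harvest.

I would restart this way:

1. Remake both lines with K48R, so that the chaperone is the only difference between them.
2. Derive matching ΔGG lines, whose ubiquitin lacks the two terminal glycines, and add a line expressing tagged ubiquitin without a bait.
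3. Induce and blot. Continue when the active fusions give ladders and the ΔGG fusions do not.
4. Collect roughly twelve active and twelve ΔGG denaturing purifications per chaperone.
5. Scale each run to its recovered bait and impute gaps from the bottom 5% of intensities. Compute enrichment as mean active intensity divided by mean ΔGG intensity.
6. Get p-values from 1,000 label permutations, apply a 5% false discovery rate and remove ubiquitin-only hits.
7. Check for HOP, HIP and HSP90, then prioritize proteins found in independent repeats. To pick out likely clients, see which disappear with HSC70 V438F.

The effect has been characterized in only one cell line, and the degradation itself was not measured. If you want to probe it in yours, blot the old and new lines with and without brief proteasome inhibition. Recovery of the old fusion's ladder would support the explanation, but this is not a validated test, so start cloning meanwhile.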